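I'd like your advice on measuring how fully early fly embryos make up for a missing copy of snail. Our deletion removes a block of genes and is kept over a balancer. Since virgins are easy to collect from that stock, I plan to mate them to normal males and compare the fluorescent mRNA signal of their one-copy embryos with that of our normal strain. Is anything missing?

Also mate deletion males to your normal females. Maternal transmission raises the one-copy to two-copy ratio by around 0.25, which can turn partial compensation into apparently complete compensation. The leading explanation is the mother's genotype, whether through missing oogenesis genes, the balancer or the stock background.

Stain both crosses and the normal strain together at matched stages, then divide each one-copy mean by the normal mean. Should they disagree, publish both and provisionally adopt the paternal ratio, whose mothers match your controls.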